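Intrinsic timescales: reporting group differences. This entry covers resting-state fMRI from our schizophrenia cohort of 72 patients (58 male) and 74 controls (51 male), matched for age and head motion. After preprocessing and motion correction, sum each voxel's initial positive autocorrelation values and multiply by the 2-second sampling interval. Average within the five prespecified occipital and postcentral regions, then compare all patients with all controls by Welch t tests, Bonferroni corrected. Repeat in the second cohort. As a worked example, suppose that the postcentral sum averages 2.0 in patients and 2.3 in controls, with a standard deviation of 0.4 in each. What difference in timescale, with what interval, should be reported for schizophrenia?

Multiplying by the 2-second sampling interval gives mean timescales of 4.0 s in patients and 4.6 s in controls, each with a standard deviation of 0.8 s. The standard error of the difference is 0.8 × √(1/72 + 1/74), or 0.132 s. Welch's t is therefore about 4.5 on roughly 144 degrees of freedom, and p remains below 0.001 after correction for five regions.

Men make up 81% of patients and 69% of controls, so could a sex difference be masquerading as an effect of diagnosis? Its contribution would be the male–female difference multiplied by that 12-point imbalance. Even if men's timescales were shorter by a full standard deviation, the comparison would shift by only about 0.09 s. Explaining the whole gap would require the sexes to differ by about 5 s, more than the mean timescale itself. The pooled comparison stands.

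The 95% margin is 1.98 × 0.132, or 0.26 s, and the Bonferroni-adjusted margin is 2.61 × 0.132, or about 0.35 s. The second cohort's estimate is calculated in the same way and listed alongside.

Report that the postcentral timescale is **0.60 s shorter in schizophrenia (95% confidence interval 0.34 to 0.86 s; Bonferroni-adjusted interval 0.25 to 0.95 s)**, a reduction of 13%, or 0.75 standard deviations.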